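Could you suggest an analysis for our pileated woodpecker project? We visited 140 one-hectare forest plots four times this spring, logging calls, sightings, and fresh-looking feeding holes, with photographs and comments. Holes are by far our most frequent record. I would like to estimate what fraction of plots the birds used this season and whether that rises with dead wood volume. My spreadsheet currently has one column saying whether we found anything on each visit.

Go back to the original logs, because that column treats every record as correct. Calls carry well beyond a hectare, and last year's holes can pass for new. Such errors tend to overstate use and can obscure the dead wood relationship.

First, label individual observations as certain or doubtful under written rules. A characteristic excavation absent from an earlier photograph this spring could be certain, while one that merely looks bright is doubtful. A bird clearly seen inside the boundary is certain. A call judged to be inside remains doubtful, and other calls score zero.

Next, make a binary column for each sign and label. Model plot use as z ~ Bernoulli(ψ), with logit(ψ) = a + b·deadwood, and each column as Bernoulli(z·p_s + (1−z)·f_s). Every column gets its own true (p) and false (f) detection probabilities, with f set to zero for certain records. Those records anchor the estimates. Extra columns without the f terms would gain you little.

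Fit by MCMC, check predictions sign by sign, and compare b under tighter labeling and with every f at zero. The model assumes that signs are independent given use, so record a bird both seen and heard only once.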